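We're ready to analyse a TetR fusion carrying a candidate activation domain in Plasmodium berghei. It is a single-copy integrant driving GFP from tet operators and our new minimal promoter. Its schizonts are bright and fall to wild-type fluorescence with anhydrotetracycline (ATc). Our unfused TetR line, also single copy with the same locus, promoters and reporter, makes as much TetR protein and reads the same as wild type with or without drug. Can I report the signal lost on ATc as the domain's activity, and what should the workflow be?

Yes, you can. That reading goes wrong when TetR itself drives the reporter, as it can in P. berghei. Because ATc releases the whole protein, TetR's share then gets credited to the domain. Your matched, unfused line makes the protein and stays at autofluorescence, so with this reporter there is no detectable share to remove.

1. Collect the fusion, unfused TetR and wild-type parasites at the same stage, with and without ATc. Gate schizonts on DNA content and hold the cytometer settings constant.
2. Include a constitutive GFP line to put the brightness in context, and a fusion line lacking operators to confirm that expression depends on them.
3. In each experiment, subtract the fusion's treated mean fluorescence from its untreated mean. Since the treated fusion and unfused TetR both sit at wild type, this is equivalent to fusion minus TetR-only.
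4. Leave the result as a difference. A background-corrected fold change over unfused TetR would divide by roughly zero.
5. Confirm across independent experiments that the untreated fusion is significantly brighter than the unfused line. Count each experiment as one replicate, however many cells you record.
6. Give the switch's performance separately. Percent repression is 100 × (untreated − treated) / (untreated − wild type).

You can then state that the domain activates transcription in schizonts with this reporter. Show the unfused line's fluorescence and protein level in the figure, so that readers can see why the simple subtraction holds. Keep the claim to the stage you measured, since other life stages need their own validation.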